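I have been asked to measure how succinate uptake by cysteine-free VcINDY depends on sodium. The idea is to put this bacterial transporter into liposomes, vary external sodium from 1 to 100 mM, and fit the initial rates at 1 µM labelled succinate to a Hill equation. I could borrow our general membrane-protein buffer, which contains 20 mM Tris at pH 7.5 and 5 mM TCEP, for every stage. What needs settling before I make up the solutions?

The reductant has to change first. Cysteine-free VcINDY takes up no succinate in this liposome assay when 5 mM TCEP is present, so I would risk spending a whole preparation on a curve with nothing to fit. It is tempting to assume that a reducing agent cannot affect a protein without cysteines, but this effect does not depend on cysteine reduction. I suspect that TCEP's three carboxylates let it sit at or near the succinate site.

I have three options that fully preserve uptake. I can omit TCEP, cut it to 0.5 mM, or replace it with 0.5 to 5 mM β-mercaptoethanol. At those doses either reductant can boost uptake, so an uneven amount across the sodium series could distort my curve.

Nothing in this experiment needs reducing, which makes omission simplest. I will make fresh TCEP-free buffers for purification, reconstitution and uptake, and confirm that each finished solution is at pH 7.5. Then I will run the sodium series, subtract protein-free counts at each concentration, and fit the corrected initial rates.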